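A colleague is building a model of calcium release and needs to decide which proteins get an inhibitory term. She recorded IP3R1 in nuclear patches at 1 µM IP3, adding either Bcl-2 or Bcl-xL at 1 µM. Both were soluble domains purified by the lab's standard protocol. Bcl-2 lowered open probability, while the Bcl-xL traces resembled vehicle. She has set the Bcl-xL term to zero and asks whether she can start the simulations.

Repeat the Bcl-xL recordings with full-length protein, residues 1–233, before fixing that term. The soluble domain lacks the C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without its anchor, but Bcl-xL appears to need its own, so her zero may describe only the construct.

Verify the new preparation by intact mass, because E. coli can clip the tail without an obvious change on a gel. Then titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Expect a few tens of nanomolar to halve release. A melting curve cannot replace this check, since anchorless protein can be more stable yet inactive across that range.

Back at the rig, keep 1 µM IP3 and compare 0.1, 0.3 and 1 µM full-length protein with vehicle and both soluble domains. Add recordings near 100 nM IP3, as sensitization remains an open possibility. Fit the term to the full-length data and label it provisional. Evidence for the anchor requirement is limited, and its role in channel regulation inside cells is untested.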